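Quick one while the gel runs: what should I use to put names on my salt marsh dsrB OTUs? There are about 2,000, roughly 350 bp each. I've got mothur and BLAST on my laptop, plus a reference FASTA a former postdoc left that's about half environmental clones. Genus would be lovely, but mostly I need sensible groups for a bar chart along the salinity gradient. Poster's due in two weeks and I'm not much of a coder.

I'd use classify.seqs in mothur with a curated dsrAB reference, and plot at family or lineage level. Many salt marsh dsrB sequences belong to uncultured lineages, so genus names will be patchy. The database from Müller and colleagues (2015, ISME Journal) is a good choice because its environmental sequences have been placed in named lineages. Your inherited file is only useful if its clones have a proper taxonomy, since "uncultured bacterium" tells you nothing.

You need an unaligned reference FASTA and a matching taxonomy file. Each line of the latter holds the sequence ID, a tab, and the ranks separated by semicolons, with a final semicolon and no spaces. If the download doesn't include one, you can build it from the annotations in Excel. Keep the clones, padding their missing ranks, and use the database's dsrAB lineages as the upper ranks. Some Firmicutes acquired the gene from Deltaproteobacteria, so organism names alone can split the classifier's votes between phyla. Then run this on one representative sequence per OTU, substituting your filenames:

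classify.seqs(fasta=otus.fasta, reference=dsr.fasta, taxonomy=dsr.tax, cutoff=80)

It should take minutes. Join the results to your OTU table, sum the reads by family, and plot percentages with samples ordered by salinity. Show the top ten or so groups, plus "other" and "unclassified". Keep any oxidative dsrB separate, because it comes from sulfur oxidizers.

If the formatting eats more than an afternoon, make a BLAST database from just the named organisms in the postdoc's file and run blastn with -task blastn. Take the best hit covering at least 90% of each query. As a rough guide, label matches of 90% identity or more as "Desulfosarcina-like" and so on, and use broader groups or "unassigned" below that. This is fine for a poster, though it misses uncultured lineages. A phylogenetic tree handles those best, but can wait for the paper.

Whichever route you take, check your 20 most abundant OTUs with NCBI blastx, since they drive the chart and this catches off-target products. Put the database version on the poster too, as many sulfate reducers have been renamed recently.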